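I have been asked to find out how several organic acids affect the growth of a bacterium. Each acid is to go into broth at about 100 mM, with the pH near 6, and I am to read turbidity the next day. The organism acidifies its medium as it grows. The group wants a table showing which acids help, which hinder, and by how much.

Ordinarily I would buffer everything heavily and confirm that the cells tolerate the buffer. But that check never puts buffer and acid together. A buffer that is harmless alone can deepen an acid's inhibition, or turn stimulation into inhibition.

So I will run every acid, plus acid-free broth, at 0, 10 and 50 mM phosphate, with three independent cultures and uninoculated blanks. I will adjust each finished medium and measure pH before inoculation and after growth.

After subtracting blanks, I will divide each reading by the acid-free reading at the same phosphate level. Ratios that shift with phosphate suggest an interaction, which I can test by fitting turbidity against acid, buffer and their interaction.

Should I equalize sodium? No, because extra salt raises ionic strength, a possible but unproven cause, without equalizing it. Separate sodium chloride controls matching each acid's ionic strength will tell me more.

I will keep the weakest buffer that holds pH within about 0.3 units and check that neighboring levels agree. If they disagree, my table gets a column for each, with final pH, since drift could also be responsible.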